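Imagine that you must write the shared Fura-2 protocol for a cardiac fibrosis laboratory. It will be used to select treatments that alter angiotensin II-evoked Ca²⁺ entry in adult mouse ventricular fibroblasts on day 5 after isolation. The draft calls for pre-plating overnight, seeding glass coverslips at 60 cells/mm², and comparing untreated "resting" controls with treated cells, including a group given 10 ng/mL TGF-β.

The recordings arise in two stages: angiotensin II releases stored Ca²⁺ in a Ca²⁺-free bath, and entry follows when external Ca²⁺ is replaced.

Question 1. What would the draft's controls show?

They would show weak release and no measurable entry. Cells grown so far apart also stain for α-smooth muscle actin (α-SMA), so the supposedly resting controls would already be myofibroblast-like. A treatment that lowers entry would be missed.

Question 2. How should the seeding instruction read?

It should require a local density over about 300 cells/mm². Users should resuspend pre-plated cells at 1,000/µL, set 10 µL on dry glass in a bead no wider than about 6 mm, and top up with medium after 1–2 hours in a humidified incubator. Full attachment puts 10,000 cells on 28 mm², or around 350 cells/mm².

Question 3. Will crowding hide the TGF-β effect?

No. At this dose, TGF-β still raises α-SMA and lowers release and entry in dense cultures. Specify dense seeding for every group, with fields chosen away from the edge and matched by counting nuclei.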